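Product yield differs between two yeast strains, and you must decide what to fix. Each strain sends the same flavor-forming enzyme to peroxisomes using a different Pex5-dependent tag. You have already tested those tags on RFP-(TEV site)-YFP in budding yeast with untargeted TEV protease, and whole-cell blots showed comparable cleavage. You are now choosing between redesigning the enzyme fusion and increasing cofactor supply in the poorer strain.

Keep slow import on the list of causes before paying for either fix. The reporter may still be cleaved after delivery, probably by protease that crossed the membrane bound to it. One tag can thus deliver around ten times more uncut protein with no visible change in the bands.

Follow the RFP instead, because it becomes peroxisomal only when import precedes cutting. With reporter expression equal, test zero protease and a roughly hundredfold range by confocal imaging. Expect yellow puncta throughout and red puncta at zero. Compare strains at the same protease level, choosing one with quantifiable RFP in both compartments. Define peroxisomes by YFP and take B as their background-corrected mean RFP intensity over the cytosol's. Approximate import before cleavage as f = Bv/(Bv + 1 − v), using 0.0085 for the peroxisomal volume fraction v.

If the poorer strain's tag has a clearly lower f, swap tags first and remeasure yield. That also tests the diagnosis on your real cargo, which matters because the protease's entry lacks direct proof. If the values match, move on to the other fixes.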